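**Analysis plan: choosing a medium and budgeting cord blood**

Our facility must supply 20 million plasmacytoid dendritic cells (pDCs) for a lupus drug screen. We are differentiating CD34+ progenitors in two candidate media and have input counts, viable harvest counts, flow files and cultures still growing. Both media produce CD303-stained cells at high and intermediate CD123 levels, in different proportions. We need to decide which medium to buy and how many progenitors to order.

The order depends chiefly on which cells count as pDCs. Intermediate cells can bind CD303 antibody nonspecifically, probably through CD64, even after a conventional Fc block. Fluorescence-minus-one controls cannot show this because they omit that antibody. Counting every stained cell could favor the wrong medium and leave us severalfold short.

1. **Establish blocking first.** For each medium, we will test purified human IgG combined with TruStain FcX against each alone, our current block and no block. A cyanine tandem conjugate will also require testing IgG with monocyte blocker. Changing dyes or buying an Fc-engineered antibody will not replace this step.
2. **Stain.** Blockers will start at 2.5 µL apiece in 50 µL overall, with IgG titrated. Antibodies will follow after 15 minutes at room temperature, with no intervening wash.
3. **Select the condition.** Within live, lineage-negative, CD11c-negative events, we will tabulate CD303 intensity and positivity for each CD123 subset, seeking the lowest intermediate signal with intact CD123-high staining.
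4. **Classify intermediate cells.** Those losing signal will be labeled CD303-negative. Persistent signal will prompt CLEC4C mRNA measurement in sorted subsets. Where restaining is impossible, it will be marked unverified and possibly nonspecific.
5. **Calculate the order.** Yield per progenitor equals viable harvest × the fraction of live cells that are gated CD123-high and retain CD303 ÷ CD34+ input. Required progenitors equal 20 million ÷ yield. We will favor the medium with the lower total cost.
6. **Confirm function.** After 24 hours of IFN-β and IFN-γ priming and 5–12 hours of CpG-A, we will stain intracellular IFN-α. Expect roughly a tenth of high cells and hardly any intermediate cells to respond. Gates will be rechecked because activation can lower CD123.

Some intermediate cells may mature later, but that fraction will not count toward supply. This blocking strategy has support from few donors and one protocol, and CD64's role is inferred, so purchasing will wait for our own comparison.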